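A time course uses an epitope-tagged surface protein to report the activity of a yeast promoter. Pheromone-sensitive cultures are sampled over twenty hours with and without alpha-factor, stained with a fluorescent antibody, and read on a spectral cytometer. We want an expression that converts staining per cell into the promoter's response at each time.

Background-subtracted staining F reflects protein per cell, which pheromone can raise roughly threefold under any promoter. The treated/untreated ratio is therefore R = P × B, where P is promoter-specific and B is general. For a constitutive promoter, P = 1, so a matched constitutive reporter measures B at each time, giving P = R/B.

Because B accompanies shape changes, the fold change in F divided by linear side scatter also estimates P, provided it brings that control near one. Calculate both. Dose dependence and Ste12 dependence cannot isolate P, because B shares them.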